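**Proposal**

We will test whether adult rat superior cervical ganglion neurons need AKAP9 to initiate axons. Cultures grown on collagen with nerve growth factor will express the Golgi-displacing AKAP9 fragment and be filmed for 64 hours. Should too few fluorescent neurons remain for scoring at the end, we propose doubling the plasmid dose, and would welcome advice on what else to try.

**Review**

The design keeps a perturbation running for days, and the fallback strengthens it. Where damage grows with dose and time, this removes more of the cells being measured and makes the remainder look more inhibited. Adult mouse hypothalamic neurons deprived of an inhibitory receptor subunit offer a warning. They first become more excitable, as intended, but can later die, probably of overexcitation, leaving a lesion that resembles a signalling effect.

Here, scarce fluorescent neurons could mean that expressers are dying. More plasmid might then worsen the shortage and swell the apparent failure of initiation.

In adult rat dorsal root ganglion neurons, the fragment supports measurements at 24–36 hours but impairs viability too much for long films. For sympathetic neurons this is a suspicion, so follow marked cells from 24 hours to distinguish loss from poor delivery. The next tool should be fluorescently marked CRISPR knockout, introduced before plating with at most 2 µg total DNA. In the sensory neurons it lowers AKAP9 by 48 hours and blocks initiation through 64. Verify that timing here by staining, and require survival comparable to a non-targeting control.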